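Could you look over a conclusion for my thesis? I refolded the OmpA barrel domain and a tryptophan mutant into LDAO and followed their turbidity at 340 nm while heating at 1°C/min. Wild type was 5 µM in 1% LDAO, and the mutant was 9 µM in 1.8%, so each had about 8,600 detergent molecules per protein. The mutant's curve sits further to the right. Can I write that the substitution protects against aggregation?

First rerun the mutant at 5 µM, 1% LDAO and 1°C/min, exactly like wild type. Equal ratios do not make these scans comparable. Scaling up both ingredients can itself raise the midpoint, apparently because detergent protection outweighs the cost of more protein, even with micelles in large surplus.

That behavior is not established across barrels, so measure it in yours. Scan wild type from 5 to 25 µM in 1% LDAO, and separately at your ratio from 0.5% to 4% LDAO. You need both series, since midpoints may fall in the first and climb in the second. Check folding and oligomers beforehand, blank each detergent level, and try rates from 0.5 to 5°C/min.

Fit sigmoids to the completed transitions and plot their midpoints against concentration and rate. Confirm that your comparison condition lies where the protein is folded and the trends are linear.

If the mutant still clouds later across independent refoldings, claim greater aggregation resistance under those conditions. Add a circular dichroism melt at 215 nm to assess structural loss separately.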